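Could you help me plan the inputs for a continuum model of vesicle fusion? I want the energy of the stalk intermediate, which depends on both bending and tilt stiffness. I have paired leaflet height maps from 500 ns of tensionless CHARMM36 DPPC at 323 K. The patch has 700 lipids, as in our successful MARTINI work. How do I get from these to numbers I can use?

Ordinarily you would fit the existing maps, but yours cannot determine both stiffnesses. CHARMM36 leaflets decouple at qd ≈ 0.82 nm⁻¹, against MARTINI's 1.1, leaving you two wavevector magnitudes below 0.9qd. You need four.

Rebuild with about 1,800 lipids and run substantially longer to approach 5% in bending. Fit the interleaflet height cross-spectrum C, with box length L, using L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Let both moduli and qd vary, then recount, as this sizing is lightly tested. Tilt trades off against qd, so propagate that uncertainty into your stalk energy.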